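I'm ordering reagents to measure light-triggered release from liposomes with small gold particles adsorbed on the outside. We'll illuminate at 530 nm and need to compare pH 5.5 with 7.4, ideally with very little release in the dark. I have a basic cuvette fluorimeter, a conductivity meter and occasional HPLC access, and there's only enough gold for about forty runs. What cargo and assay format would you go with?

I'd use sulforhodamine B at a self-quenching 50 mM and measure dequenching in your fluorimeter. Its fluorescence is essentially the same at both pH values and it is well retained, whereas carboxyfluorescein dims and leaks faster in acid. The catch is that it absorbs at 530 nm, so illuminated gold-free liposomes are an essential control, along with free dye plus gold to check bleaching and quenching.

Start with 100 nm DPPC liposomes, extruded at 55 °C and assayed at 25 °C, for low dark leakage. Remove free dye by gel filtration and dilute to about 50 µM lipid in osmotically matched MES at pH 5.5 or HEPES at pH 7.4. Read at 565/585 nm between illumination periods, monitor the temperature, and finish with 0.1% Triton, warming for complete lysis and cooling before reading.

Two pH values, light and dark, in duplicate on three preparations take 24 runs, leaving sixteen for pilots and mishaps. Check dark retention with gold at both pH values first, and use a microcuvette to stretch your supply. If gold raises dark leakage, try replacing any NaCl with iso-osmotic sucrose. Citrate gold and salt together can make fluid phosphocholine membranes leak, though gel-phase DPPC may behave differently.

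If the dye itself causes light-driven release, switch to ANTS with its quencher DPX (12.5 and 45 mM, read at 360/520 nm), which is dimmer but transparent at 530 nm. Buffer ions would swamp conductivity, and HPLC is best saved for a real drug cargo.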